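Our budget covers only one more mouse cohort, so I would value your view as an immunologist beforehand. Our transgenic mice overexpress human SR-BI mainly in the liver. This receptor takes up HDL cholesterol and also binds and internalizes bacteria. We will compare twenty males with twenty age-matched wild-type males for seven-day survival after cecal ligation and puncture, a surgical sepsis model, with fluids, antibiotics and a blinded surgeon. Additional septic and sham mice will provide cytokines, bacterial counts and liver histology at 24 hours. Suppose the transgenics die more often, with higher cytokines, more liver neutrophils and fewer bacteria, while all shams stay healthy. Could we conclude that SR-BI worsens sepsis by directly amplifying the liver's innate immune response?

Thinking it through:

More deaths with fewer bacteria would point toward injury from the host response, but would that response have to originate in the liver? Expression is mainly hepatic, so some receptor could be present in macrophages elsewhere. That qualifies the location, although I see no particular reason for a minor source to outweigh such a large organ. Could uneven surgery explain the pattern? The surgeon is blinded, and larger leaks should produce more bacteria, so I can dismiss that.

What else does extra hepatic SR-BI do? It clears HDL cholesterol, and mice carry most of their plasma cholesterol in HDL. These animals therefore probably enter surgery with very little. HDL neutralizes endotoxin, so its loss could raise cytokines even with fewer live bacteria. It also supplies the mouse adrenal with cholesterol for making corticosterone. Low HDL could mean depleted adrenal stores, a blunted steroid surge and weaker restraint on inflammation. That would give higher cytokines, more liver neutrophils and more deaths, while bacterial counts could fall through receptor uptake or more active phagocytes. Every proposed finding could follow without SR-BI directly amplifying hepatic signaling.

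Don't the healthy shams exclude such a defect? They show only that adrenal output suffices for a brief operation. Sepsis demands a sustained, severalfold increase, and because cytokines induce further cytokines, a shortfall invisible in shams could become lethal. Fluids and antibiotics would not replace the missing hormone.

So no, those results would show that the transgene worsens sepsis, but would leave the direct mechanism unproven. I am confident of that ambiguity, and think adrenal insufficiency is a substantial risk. How can one cohort test that? The mice already planned for 24-hour sampling can supply plasma for corticosterone and adrenals for Oil Red O staining at little extra cost. Depleted lipid in transgenic shams, with less corticosterone than wild-types during sepsis, would indicate a poor reserve.

Linking that to death requires replacement. Treating everyone would preserve twenty per group, but I could not then tell whether any animal had benefited. Equal survival might mean that transgenics were rescued, or that immunosuppression harmed wild-types whose own hormone was sufficient. Only vehicle-treated mice of the same genotype distinguish those outcomes.

My plan would be to add those adrenal measurements and run steroid and vehicle arms within both genotypes, judging each against its own vehicle group. With only ten per arm, treat an absence of rescue as inconclusive. Because steroids also dampen inflammation directly, credit a rescue to the adrenals only if the lipid and hormone results agree. Until then, the claim of direct hepatic amplification should remain a hypothesis.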